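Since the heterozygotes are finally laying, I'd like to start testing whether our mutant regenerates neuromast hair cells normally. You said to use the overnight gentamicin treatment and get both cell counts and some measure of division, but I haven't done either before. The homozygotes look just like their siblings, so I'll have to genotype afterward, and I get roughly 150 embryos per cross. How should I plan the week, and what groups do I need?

I'd treat at 5 dpf, give EdU together with the gentamicin, and fix 48 hours after washout. Don't wait until washout to add EdU, or treated fish may show no more labeled hair cells than controls, probably because many precursors have already copied their DNA. Cross the preceding week so that eggs are laid on Wednesday. Start gentamicin and EdU on Monday, rinse three or four times on Tuesday, and recover in plain medium until Thursday, leaving Friday for staining. Feed and change solutions daily, and check that your animal approval covers these ages.

You need four groups: treated and mock-treated larvae, each fixed at washout and at 48 hours. The early pair shows whether mutants start with normal counts and lose cells equally, since resistance to the drug could masquerade as good regeneration. The late pair separates regeneration from normal growth. Using 35 larvae per group gives about nine homozygotes each, so plan on three independent clutches.

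Pilot the dose on spare wild types first, trying 50, 100 and 200 µM for 24 hours, and take the lowest that removes at least 80% of hair cells while leaving larvae healthy. Keep the exposure time and medium constant, because calcium and magnesium reduce killing. For division, start with 500 µM EdU in 0.5% DMSO throughout the exposure, including in controls. Confirm that treated wild types have clearly more labeled hair cells than controls. The best window may shift with a lower dose or shorter exposure, so in that case compare EdU during treatment, after washout and across both. If you later want to look specifically at supporting cell division, try a short pulse near the end of the exposure.

Fix in 4% paraformaldehyde overnight at 4°C, permeabilize, and run the click reaction before staining with anti-parvalbumin or anti-otoferlin and DAPI. Take confocal stacks of the same four or five neuromasts per fish, counting total hair cells, EdU-positive hair cells and other EdU-positive neuromast cells. Average these within each fish, since the fish is your replicate.

After imaging, put each larva in a numbered well for genotyping, which also keeps your counts blind. Test your PCR on stained pilot larvae first, because fixation and the click reaction can damage DNA. If it struggles, use a shorter amplicon, or take tail tips just before fixation and pool the larvae by genotype for staining.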